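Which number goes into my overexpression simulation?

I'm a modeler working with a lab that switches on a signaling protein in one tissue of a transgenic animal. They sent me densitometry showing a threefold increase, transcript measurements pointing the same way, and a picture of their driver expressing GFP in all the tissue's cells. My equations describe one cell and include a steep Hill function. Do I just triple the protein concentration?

Ask the lab to stain for the signaling protein itself and count the responding cells before you triple anything. Their picture establishes where the driver is on. It leaves open whether a different protein builds up in all those cells, and measurements on homogenized tissue cannot fill that gap.

Request antibody or tag staining of induced and uninduced samples at the age, inducer dose and time point used for densitometry. Cells should be picked out by an independent nuclear dye, since selecting on the protein signal drops the negatives. You want one background-subtracted value per cell, with no clipping at the bright end.

Now draw histograms. If induction slides the whole distribution upward together, go ahead and triple. If it leaves some cells behind, use the uninduced values to set a threshold and compute the share above it, f, animal by animal.

The bulk ratio is a weighted mean, B = fR + (1 − f)r, where R and r are the levels in responders and the rest relative to baseline. Hence R = [B − (1 − f)r]/f. With your B of 3 and r = 1, half the cells responding gives R = 5, and a fifth gives R = 11. This treats cell sizes and baselines as similar. It overshoots if the apparent negatives are slightly induced and undershoots if unresponsive tissue got into the sample.

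For uncertainty, resample biological replicates and move the threshold. See whether the image intensities roughly support R, remembering that a nuclear measurement may differ from total protein.

Finally, for model output g, report f·g(R) + (1 − f)·g(r). With a steep Hill function, this can be far from g(3). Any cell-autonomous target changes in bulk validation data will be diluted too.

If they cannot stain, label 3 as a tissue mean and sweep f. The evidence shows that this mismatch can happen but gives no general rate, so don't borrow a fraction from another system.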